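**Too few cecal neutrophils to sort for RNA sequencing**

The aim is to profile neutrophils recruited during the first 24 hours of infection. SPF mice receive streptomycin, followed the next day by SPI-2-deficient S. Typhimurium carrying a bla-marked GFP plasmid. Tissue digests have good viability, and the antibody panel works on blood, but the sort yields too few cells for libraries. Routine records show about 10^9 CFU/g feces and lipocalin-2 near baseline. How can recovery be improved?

Baseline lipocalin-2 alongside full colonization suggests that few neutrophils were ever recruited. Streptomycin can leave a gut community in which a SPI-2 mutant thrives while provoking little inflammation by 24 hours, even with functional SPI-1. Longer digestion cannot recover absent cells.

**Remedy:** Change the pretreatment to ampicillin.

1. Check that the strain already grows on ampicillin, because some drug will remain in the gut.
2. Gavage once with 20 mg ampicillin sodium salt dissolved in 50 µL sterile water, treating all groups alike.
3. Wait 24 hours, collect baseline feces, and give 5 × 10^7 CFU by mouth.

**Verification:** Before booking another sort, try a few mice with the actual GFP strain, as plasmids can alter virulence. Look for low baseline lipocalin-2 that climbs well past 200 ng/g on day one, and examine cecal sections. Levels around a hundred times those after streptomycin are plausible, although few colonies have been examined and yours may differ.

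**Exception:** A strain lacking both secretion systems will cause little inflammation with either antibiotic.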